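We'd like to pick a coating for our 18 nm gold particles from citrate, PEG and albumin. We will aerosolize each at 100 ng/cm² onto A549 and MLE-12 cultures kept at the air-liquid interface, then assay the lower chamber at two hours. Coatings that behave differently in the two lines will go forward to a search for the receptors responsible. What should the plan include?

Include a liquid-depth control. MLE-12 sits under roughly 70 µm and A549 under less than 10 µm, so matched doses begin at different concentrations and distances. That probably underlies citrate gold's early lag in MLE-12; for your other coatings, even the lag is an open question.

Before dosing, pipette off about ten spare inserts per line, counting each µL/cm² as 10 µm. Top up the shallower line to match, and measure each coating's two-hour passage with and without that addition. Pursue receptors only for differences that persist at equal depth.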